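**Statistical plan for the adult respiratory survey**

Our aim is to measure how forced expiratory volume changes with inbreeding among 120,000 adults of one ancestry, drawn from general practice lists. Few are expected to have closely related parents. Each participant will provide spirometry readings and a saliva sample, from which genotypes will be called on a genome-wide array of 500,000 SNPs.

The exposure will be F_ROH, the proportion of each genome within homozygous runs longer than 1.5 Mb. F_UNI is simpler to compute, but retains only about var(F_ROH)/var(F_UNI) of the F_ROH slope, and retains least in outbred samples.

Published results vary by laboratory, so we will model each measure individually and both simultaneously, always adjusting for age, sex and ten principal components. We will examine whether the slope and variance ratios match and whether F_UNI adds much. Absent clear evidence against the pattern, the F_ROH slope will be our primary result.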